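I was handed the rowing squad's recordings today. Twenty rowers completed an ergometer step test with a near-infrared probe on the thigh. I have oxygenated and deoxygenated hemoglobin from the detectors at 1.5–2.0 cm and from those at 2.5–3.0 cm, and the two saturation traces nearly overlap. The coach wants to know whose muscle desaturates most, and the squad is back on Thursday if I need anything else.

I can't rank them on that overlap. The amplitude-versus-distance slope largely cancels skin pigment, but millimetres of fat can blunt both pairs similarly, even in lean rowers.

On Thursday I'll measure adipose thickness under the probe. For each pair, I'll fit fall = a + b × thickness, using the fall from easy rowing to exhaustion, and get b's confidence interval. I'll also compare total hemoglobin, since more at the longer pair suggests layering. If b is negative, my ranking must account for fat. A flat slope among twenty similar bodies would settle little.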